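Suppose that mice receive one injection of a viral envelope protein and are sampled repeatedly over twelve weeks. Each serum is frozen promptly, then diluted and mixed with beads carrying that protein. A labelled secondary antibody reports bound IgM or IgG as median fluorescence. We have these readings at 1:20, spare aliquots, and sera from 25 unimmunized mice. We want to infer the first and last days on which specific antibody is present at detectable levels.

Start with what produces the light. Below bead saturation, a simple model is

S = B + kfA/d,

where B is background, k is a constant, A is antibody concentration, d is the dilution factor, and f is the fraction of bound antibody accessible to the secondary.

Reading S directly assumes that f is 1. Active complement, probably by depositing on bound antibody, can bring it down to roughly 0.5 to 0.1. A sample is positive only when kfA/d exceeds the gap between background and cutoff. Large A clears that gap anyway, so strong controls pass. Small A does not, so onset looks late and disappearance early.

Increasing d weakens complement and raises f, but also shrinks A/d. Abundant IgG can afford that trade, whereas scarce IgM cannot. We need to raise f while keeping d small, which leads to the procedure.

1. Divide early, peak, late and negative sera. Inactivate complement in one portion at 56°C for 30 minutes before dilution. Longer or repeated heating risks reducing A by damaging IgM.
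2. Measure both portions together at d = 20, 40, 80 and 160 for each isotype.
3. Compute R = S(heated)/S(unheated). Interference is suggested when R clearly exceeds its value in negatives, or unheated S grows with d.
4. Because heating can increase B, calculate cutoff = mean + 3 SD from the 25 negatives for each isotype, treatment and dilution.
5. Process the whole series under the condition that best distinguishes weak positives, often heated at d = 20. Read off the first and last positive days, calling the others not detected.

The model predicts that heated signals fall steadily with d and antigen-free beads remain near B. Adding about 4 units of guinea pig complement per 240 µL of heated, diluted sample should suppress S again. Reheating should restore IgG, although IgM may not recover.

Heat may also change epitope access, and findings vary between laboratories. Test these predictions for your antigen, and omit heating if separation does not improve.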